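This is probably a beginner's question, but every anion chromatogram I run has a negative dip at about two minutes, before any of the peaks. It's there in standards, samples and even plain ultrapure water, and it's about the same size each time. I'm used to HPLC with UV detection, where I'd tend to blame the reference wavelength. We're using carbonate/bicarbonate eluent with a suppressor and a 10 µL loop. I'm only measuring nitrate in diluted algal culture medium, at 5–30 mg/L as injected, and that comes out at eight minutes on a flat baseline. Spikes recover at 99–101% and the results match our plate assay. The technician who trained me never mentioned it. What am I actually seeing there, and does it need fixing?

You're seeing the water dip, which is completely normal and doesn't need fixing. Your technician has probably just stopped noticing it.

The suppressor converts your carbonate/bicarbonate eluent into carbonic acid, which still conducts a little, typically giving a background of around 15 to 20 µS/cm. The instrument zeroes on that background. When you inject, the water in your sample passes through the column unretained, and because it conducts less than the suppressed eluent, the signal briefly goes negative. Your injections are all 10 µL of mostly water, so the dip is about the same size each time. The nearest HPLC equivalent is the solvent front, and its position marks the void time.

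It only matters for peaks that elute very close to it, such as fluoride, where it can make integration awkward. If you ever need to measure those, adding one part of 100-fold eluent concentrate to 100 parts of each sample and standard largely removes it. Your nitrate comes out six minutes later on a flat baseline, and your spike recoveries and agreement with the plate assay are good evidence that the method is working.

If the software tries to integrate the dip or draws odd baselines from it, inhibit integration for the first three minutes or so. The dip also makes a handy diagnostic if nitrate ever shifts. When both move together, suspect the flow rate or a leak, and when only nitrate moves, look at the eluent or the column. For now, carry on as you are.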